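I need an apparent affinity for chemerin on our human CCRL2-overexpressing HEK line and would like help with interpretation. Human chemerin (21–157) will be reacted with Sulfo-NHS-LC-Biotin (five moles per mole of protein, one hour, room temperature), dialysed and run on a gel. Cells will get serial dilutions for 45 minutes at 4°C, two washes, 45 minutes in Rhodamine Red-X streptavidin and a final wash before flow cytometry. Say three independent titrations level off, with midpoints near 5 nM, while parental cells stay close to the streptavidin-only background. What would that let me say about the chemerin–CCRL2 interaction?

A signal that saturates on CCRL2 cells and stays near background on parental cells indicates receptor-dependent binding. General stickiness, including binding of this basic protein to surface glycosaminoglycans, should appear on both lines and so is an unlikely explanation.

One question is whether biotin alters the binding surface. A fivefold reagent excess, with some lost to hydrolysis, should attach roughly one to three biotins per molecule, distributed among the lysines and the amino terminus. If half the molecules were inactivated, the midpoint would be about twofold too high. A tenfold error would require about 90% inactivation, or a substantial weakening of most labelled molecules. The gel cannot exclude that, but light, distributed labelling and retained low-nanomolar binding make it unlikely.

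The midpoint also need not equal an equilibrium constant. Binding may be incomplete at low concentrations after 45 minutes, and some ligand will dissociate during washing and staining. However, losing a similar fraction at each concentration lowers the plateau without moving the midpoint, and the cold slows dissociation and suppresses trafficking. These limits are reasonably covered by the word apparent.

Ligand depletion can be checked by arithmetic. As a rough example, 100,000 cells with 100,000 receptors each in 100 µL provide 0.17 nM sites, far below 5 nM. It would take over ten times that site concentration to shift the midpoint materially.

The result would therefore support saturable, CCRL2-dependent binding of biotinylated human chemerin (21–157), with an apparent affinity of about 5 nM on these cells at 4°C. High-affinity binding by unmodified chemerin is the reasonable inference, although assigning it its own value would require competition with unlabelled protein. The measurement does not address signalling, internalisation or affinity at 37°C.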